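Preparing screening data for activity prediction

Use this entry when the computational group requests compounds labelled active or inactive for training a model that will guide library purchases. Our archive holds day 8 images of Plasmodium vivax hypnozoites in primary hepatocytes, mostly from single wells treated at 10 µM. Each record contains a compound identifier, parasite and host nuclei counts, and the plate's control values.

1. Label every record with roughly 20% or greater nuclei loss "unresolved", regardless of parasite count, and withhold it from training. Hypnozoites disappear only when cleared, which appears to require healthy hepatocytes. Toxic doses can thus make selective compounds look inactive, teaching the model to avoid useful chemistry.
2. Retest those compounds at tenfold and hundredfold dilutions, because activity may emerge once the host is spared. Most will be nonselective. Track the recovery rate, which is not established.
3. Score the other records as 100 × (vehicle − test)/(vehicle − positive control). Values above about 75% identify candidates.
4. Confirm all candidates in duplicate over twelve threefold dilutions from 50 µM. Recount nuclei, since single wells often miss toxicity.
5. Fit potency without points that are both toxic and rebounding, as these distort the EC50. Retain them in plots.
6. Assign "active" only for reproducible inhibition without nuclei loss, since host damage also produces false positives.
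7. Describe healthy negatives as "inactive at day 8", because slow-clearing drugs such as primaquine need 12–20 days.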